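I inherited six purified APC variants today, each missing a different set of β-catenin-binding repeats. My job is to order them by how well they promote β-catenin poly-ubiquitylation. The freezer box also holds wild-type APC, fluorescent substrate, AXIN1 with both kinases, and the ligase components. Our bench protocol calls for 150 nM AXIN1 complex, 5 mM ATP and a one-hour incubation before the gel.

As written, that protocol lets AXIN1 drive so much modification alone that my variants would bunch together. I need to restrain GSK3 until APC's help matters. Every comparison tube, including no APC, will get about 5 µM CHIR-99021 before ATP, and I will stop at 30 minutes. This partial inhibition lowers the baseline disproportionately, so wild type should stimulate roughly sixfold. The dose is only a starting estimate. I will titrate wild type against no APC first, then fix the condition giving the widest ratio with measurable baseline and leftover substrate.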